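## Adult specificity does not predict Cre specificity

When building a mouse Cre driver, it is unsafe to infer specificity from adult expression, even with a clean direct reporter at the same locus. At Tnfrsf17 (BCMA), a direct reporter selectively marks antibody-secreting cells in adult blood and lymphoid tissues, yet constitutive Cre activates a lox-STOP-lox reporter throughout the body.

A direct reporter reflects recent expression. Cre excision is permanent and inherited by daughter cells, so brief activity in an early embryo can label the whole animal.

## What to do

Before predicting specificity, inspect public RNA-seq stage by stage, from oocyte through implantation and early post-implantation development. Where transcripts appear, plan for broad recombination. A clean pre-implantation profile does not clear a locus: Mct8-Cre leaves blastocysts unlabeled but labels virtually all cells by mid-gestation.

Whatever the expression data show, cross heterozygous Cre mice to a reporter and examine target and non-target tissues in the first litter, alongside Cre-negative littermates. Confirm the identity of labeled cells with markers, such as CD138 and TACI for antibody-secreting cells. This costs one breeding generation and exposes broad recombination, without dating or correcting it.

For labeling alone, use a direct reporter. For deletion or fate mapping at a locus that fires early, the first thing to try is CreERT2 induced in adults. Include uninduced controls, because sensitive reporters can recombine without tamoxifen.

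## Why it may happen

Tnfrsf17 transcripts appear in 4-cell and early 8-cell embryos and are gone in blastocysts, based on a single transcriptome dataset. This pulse is a likely explanation for the body-wide labeling. Recombination around or after implantation, or leaky Cre expression from the engineered allele, is also possible. Transcriptome screening would miss such leakiness, whereas the reporter cross reveals broad labeling whichever cause is right.

## Where it applies

The BCMA pattern is established for one IRES-Cre knock-in with the sensitive Ai9 reporter. Similarly broad recombination occurs with Mct8, Brn3a, Brn3b, Zp3 and Gdf9 drivers. BCMA-Cre is untested with less sensitive reporters or floxed genes, so assume neither restricted nor complete deletion there. The direct BCMA reporter remains specific for antibody-secreting cells in blood and lymphoid tissues, though it misses many immature ones.

By default, screen expression through early post-implantation, test the first reporter litter across tissues, and call a driver specific only after seeing restricted labeling.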